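Purification in denaturant is meant to deliver clean protein, and seems harmless for a fragment with no apparent fold. Yet a fragment that grips its partner at two sites can emerge with the weaker grip badly impaired, possibly because some local structure had aligned them. Taking something apart can cost it support that nobody knew it had.

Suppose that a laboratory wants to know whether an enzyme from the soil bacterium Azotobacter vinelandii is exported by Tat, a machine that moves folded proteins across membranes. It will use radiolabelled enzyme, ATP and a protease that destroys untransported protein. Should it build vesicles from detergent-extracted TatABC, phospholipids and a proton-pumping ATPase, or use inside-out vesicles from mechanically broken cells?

The first route, like denaturation, trusts reassembly to restore everything. If it doesn't, a real cargo will be dismissed. The second keeps the machine among its neighbours, and is the better start, preferably from cells overproducing TatABC, since even E. coli vesicles show little transport otherwise.

The likely loss here, however, is a separate molecule, which can be put back. In E. coli, Tat survives the detergent octyl glucoside, but rebuilt vesicles need the glycolipid MPIase, even when made from active membranes. Azotobacter may or may not be similar. If rebuilt vesicles become necessary, the laboratory should fuse in liposomes carrying MPIase and diacylglycerol, to about 5% each of final phospholipid, and compare them with vesicles given only diacylglycerol. It should count protected enzyme even at precursor size, because the targeting signal may remain attached.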